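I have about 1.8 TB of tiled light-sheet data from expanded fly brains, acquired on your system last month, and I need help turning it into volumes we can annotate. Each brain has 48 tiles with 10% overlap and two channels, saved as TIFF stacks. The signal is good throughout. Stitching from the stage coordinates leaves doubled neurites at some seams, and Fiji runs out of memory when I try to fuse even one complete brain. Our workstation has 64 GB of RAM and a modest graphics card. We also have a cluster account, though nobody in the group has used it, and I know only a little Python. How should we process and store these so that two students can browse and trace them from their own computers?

I'd stitch with BigStitcher in Fiji, store the fused brains as multiresolution OME-Zarr, and trace in WEBKNOSSOS. The students then stream only what they're viewing in a browser, and you need no Python. Take one brain all the way through first.

- Back up the TIFFs and allow about 5 TB of working space. Give Fiji around 50 GB of RAM, import the tiles with their stage positions, check voxel sizes, and resave as multiresolution N5.
- Calculate pairwise shifts by phase correlation on the more structured channel, downsampled about fourfold. Discard links with correlation below roughly 0.7, optimize globally, and apply the result to both channels.
- Inspect the seams before fusing. Stage error probably explains the doubling, but if it persists, use affine refinement with interest points, then nonrigid fusion if needed.
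- Fuse to 16-bit with blending, writing blocks directly to OME-Zarr in an up-to-date BigStitcher. This avoids holding the whole brain in memory.

Your workstation should cope, though fusion may run overnight or longer. If that's too slow, ask cluster support to set up BigStitcher-Spark, which uses the same project file.

Ask IT about hosting WEBKNOSSOS, or price the hosted service at this size. If neither suits, give each student an SSD copy and use SNT in Fiji on cropped regions. Finalize the stitching before anyone traces, since redoing it shifts the coordinates.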